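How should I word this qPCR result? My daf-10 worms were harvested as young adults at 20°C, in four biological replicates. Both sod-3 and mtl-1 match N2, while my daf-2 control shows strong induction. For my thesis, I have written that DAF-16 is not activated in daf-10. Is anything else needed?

That sentence mistakes two flat reporters for an inactive factor. These mutants need DAF-16 for most of their longevity, yet their DAF-16-like signature mainly involves repressed targets. Measure dod-24, dod-17, C32H11.4 and ZK6.11, and average their −ΔΔCt values apart from the induced genes. Expect roughly two- to fivefold decreases, though alleles may differ. Since DAF-12 and bacteria also influence such genes, match the food and repeat in daf-16 and daf-12 null backgrounds. Claim DAF-16 dependence only if the decrease shrinks without daf-16, with a significant genotype interaction.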